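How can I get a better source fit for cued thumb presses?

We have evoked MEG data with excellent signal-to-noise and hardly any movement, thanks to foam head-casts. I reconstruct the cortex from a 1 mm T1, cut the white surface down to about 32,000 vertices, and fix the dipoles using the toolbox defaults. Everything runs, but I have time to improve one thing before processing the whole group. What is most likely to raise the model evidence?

Most people would first recover the full-resolution normals or average them over patches. On a white mesh like yours, that changes directions by about 10°. MEG only starts to notice at around 15°, so expect no improvement.

Spend the time on link vectors. They connect matching white and pial vertices and sit about 25° from the white normals. Columns need not be perpendicular to the white boundary, however finely you describe it.

Decimate one surface by removing vertices, then reuse its surviving indices and triangles for the other. Separate decimation breaks the pairing. Put each dipole at white position w, aim it along (p − w)/‖p − w‖ toward its pial partner p, and regenerate your lead fields.

Invert the same data both ways and subtract the default model's free energy. Above 3 favors links, and below −3 favors the default. Use random-effects comparison for the group, and recheck your peaks, which can move by a centimeter or so. Do run that comparison, since the evidence is narrow and concerns fit rather than true column direction.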